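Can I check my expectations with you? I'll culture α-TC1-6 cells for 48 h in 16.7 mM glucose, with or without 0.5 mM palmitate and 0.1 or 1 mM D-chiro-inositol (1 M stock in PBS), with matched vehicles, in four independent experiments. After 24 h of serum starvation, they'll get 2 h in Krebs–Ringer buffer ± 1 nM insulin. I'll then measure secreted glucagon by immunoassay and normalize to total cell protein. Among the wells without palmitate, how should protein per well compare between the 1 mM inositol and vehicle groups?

I'll start with what protein normalization assumes. It suits adherent cultures that stay attached through washing, have fairly constant protein per cell, and carry nothing into the lysate that disturbs the assay. α-TC1-6 cells can grow in loosely attached clusters, and serum starvation followed by buffer changes may dislodge some, but that should affect both groups alike unless inositol changes survival or growth.

Could two days at 1 mM do that? I'd need it to kill cells or slow growth by roughly 10 to 20% to see a clear difference. D-chiro-inositol is a naturally occurring, uncharged, very water-soluble cyclitol with no detergent action or reactive group. It adds about 1 mOsm to roughly 300, and the stock contributes only 0.1% PBS, which the vehicle matches. It might compete with myo-inositol for uptake, but the medium supplies myo-inositol and the cells can also make it from glucose, so serious depletion seems unlikely. Palmitate is the plausible toxic agent here, and these wells have none.

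I also wonder about assay interference, since reducing sugars can inflate BCA readings. Inositol is not a reducing sugar, though, and the buffer changes will remove nearly all of it before lysis.

I'd therefore expect protein per well to be essentially the same with 1 mM inositol as with vehicle, within ordinary well-to-well scatter, and two hours of insulin should not change that. Protein is a reasonable denominator for glucagon in this comparison.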